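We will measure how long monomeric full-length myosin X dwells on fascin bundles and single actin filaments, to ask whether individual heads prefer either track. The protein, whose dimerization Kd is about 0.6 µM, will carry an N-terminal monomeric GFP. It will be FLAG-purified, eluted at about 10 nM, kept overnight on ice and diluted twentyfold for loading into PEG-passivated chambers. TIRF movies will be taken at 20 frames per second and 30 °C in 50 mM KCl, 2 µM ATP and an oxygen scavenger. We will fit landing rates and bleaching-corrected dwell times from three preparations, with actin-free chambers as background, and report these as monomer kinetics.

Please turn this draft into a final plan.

A fascin bundle offers several filaments along the length where a single filament offers one. It could therefore collect many more landings per micrometre even if heads have no preference, and actin-free chambers cannot correct for that. Dividing by filament number helps, although buried filaments are less accessible, so the corrected value will tend to understate binding per available site.

Residual dimers look unimportant at first. A Kd of 0.6 µM puts about 3% of chains in dimers at 10 nM and under 0.2% at 0.5 nM, assuming equilibration. However, full-length monomers can fold into an inhibited state, while dimers are more likely to be active and can walk along bundles. Dimers could thus contribute far more of the recorded events than their abundance suggests, especially the long ones. I am unsure how large this risk is, because the overnight hold favours dissociation but its rate on ice is unknown.

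The imaging conditions seem sound. At 2 µM ATP, waiting for nucleotide should hold a head on actin for a few tenths of a second, spanning several frames, and you already correct for bleaching. That wait may dominate on both tracks, so equal dwell times would not exclude a preference in attachment. Monomeric GFP is unlikely to drive association.

Keep the preparation and imaging conditions, but express landings per micrometre of constituent filament, estimating each bundle's filament number from its fluorescence relative to identically labelled single filaments in the same chamber. Restrict the monomer fits to spots with single-GFP brightness and no directed movement, reporting the excluded fraction for each track. A bundle advantage that survives this analysis supports a preference of individual heads, whereas one that disappears could simply reflect more actin or a few dimers.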